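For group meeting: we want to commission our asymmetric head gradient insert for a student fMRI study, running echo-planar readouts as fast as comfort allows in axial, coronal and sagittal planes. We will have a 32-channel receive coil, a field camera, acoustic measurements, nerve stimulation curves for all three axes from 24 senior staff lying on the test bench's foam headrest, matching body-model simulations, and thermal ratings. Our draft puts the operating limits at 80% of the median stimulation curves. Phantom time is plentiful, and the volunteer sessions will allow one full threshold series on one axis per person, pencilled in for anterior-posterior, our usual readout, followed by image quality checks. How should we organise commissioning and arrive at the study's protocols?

Our 80% margin sounds generous, but if thresholds vary between people by about 20%, it lies only one standard deviation below the median, and roughly one person in six would feel something. That might be acceptable, since first sensation comes before discomfort, provided the median applies to our study.

It may not. Students could have thresholds perhaps 10% below those of senior staff, and the receive coil may hold the head a few centimetres from where the foam did. Near the end of a head insert the field changes steeply, so that displacement could plausibly move thresholds another 10 to 20%, differently for each axis. Together these could consume our margin. The matching simulations only validate the bench position, and an anterior-posterior correction need not transfer to other axes. Coronal imaging cannot use that readout at all, although adding left-right would cover all three planes.

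Heating and noise worry us less because we can check them directly against ratings and hearing protection. Concomitant fields deserve a calculation, since an asymmetric coil adds lower-order terms. Assuming 3 T, 50 mT/m and a 12 cm offset, we get about 0.1 mT/m, enough to cause signal loss or distortion depending on the plane. The field camera and phantoms can settle that without using volunteers.

We will therefore start on phantoms, completing the thermal and acoustic checks and verifying concomitant-field compensation in every plane. We will then split the threshold sessions between anterior-posterior and left-right, using student-aged volunteers positioned in the 32-channel coil and the intended echo spacing. Sagittal scans will read anterior-posterior, coronal scans left-right, and axial scans whichever suits the images. Each limit will sit near the estimated tenth percentile of those new thresholds, within the scanner's safety limits, and the scheduled image checks will confirm comfort with the complete sequences.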